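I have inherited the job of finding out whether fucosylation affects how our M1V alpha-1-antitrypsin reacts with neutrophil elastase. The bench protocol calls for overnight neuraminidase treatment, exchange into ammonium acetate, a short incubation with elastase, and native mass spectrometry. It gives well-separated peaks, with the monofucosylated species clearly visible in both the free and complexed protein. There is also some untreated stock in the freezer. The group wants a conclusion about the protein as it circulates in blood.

First I must assay the untreated stock beside the digest, using the same substoichiometric elastase dose. Seeing fucose in a spectrum does not tell me it still works. In M1V it seems to act through the sialylated tips, so desialylated mono- and non-fucosylated forms bind alike, and the protocol alone would make me wrongly report no effect.

Across three independent experiments, I will divide the monofucosylated complex-to-free ratio by the non-fucosylated one. I expect about one after digestion and more without it. Only the untreated result addresses circulating protein, and other variants or proteins need their own check.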